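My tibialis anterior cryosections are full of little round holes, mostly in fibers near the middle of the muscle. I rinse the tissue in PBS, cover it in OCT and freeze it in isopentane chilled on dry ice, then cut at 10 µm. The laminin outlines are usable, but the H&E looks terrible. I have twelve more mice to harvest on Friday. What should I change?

Those holes are almost certainly ice crystal damage, which is worst in the middle because it freezes last. Use colder isopentane and keep the muscle drier. For Friday, I would change these things:

- Skip the PBS rinse and blot the muscle gently, since extra water makes the damage worse.
- Stand the TA on cork with its distal tendon in a small dab of OCT or tragacanth gum, leaving the belly bare. A full coat of OCT insulates it.
- Chill the isopentane in a metal beaker in liquid nitrogen until white solid forms on the bottom and sides. That is around -150 to -160 °C, compared with -78 °C on dry ice.
- Plunge the muscle promptly after dissection and keep it moving for 15 to 20 seconds. Use at least 100 mL, and let it cool again between samples.
- Move it to dry ice with chilled forceps, let the isopentane evaporate, and store it at -80 °C in a prechilled tube.

Partial thawing afterward can produce the same holes, so carry blocks on dry ice, handle them by the cork, and keep warm OCT off the tissue when mounting. Give them 20 to 30 minutes in the cryostat at about -20 °C. Cutting at 10 µm is fine.

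Before Friday, freeze one spare TA each way and run an H&E from the midbelly. If both still have holes, look for warming during storage or mounting. If you cannot get liquid nitrogen, use a well chilled dry ice and isopentane slurry with blotted, bare muscle, which should still be an improvement.

You may also be able to rescue your existing blocks by letting the muscle just thaw, removing the OCT, blotting and refreezing as above. This often improves H&E considerably, but try your least valuable block first, and keep refrozen samples separate in fiber size comparisons.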